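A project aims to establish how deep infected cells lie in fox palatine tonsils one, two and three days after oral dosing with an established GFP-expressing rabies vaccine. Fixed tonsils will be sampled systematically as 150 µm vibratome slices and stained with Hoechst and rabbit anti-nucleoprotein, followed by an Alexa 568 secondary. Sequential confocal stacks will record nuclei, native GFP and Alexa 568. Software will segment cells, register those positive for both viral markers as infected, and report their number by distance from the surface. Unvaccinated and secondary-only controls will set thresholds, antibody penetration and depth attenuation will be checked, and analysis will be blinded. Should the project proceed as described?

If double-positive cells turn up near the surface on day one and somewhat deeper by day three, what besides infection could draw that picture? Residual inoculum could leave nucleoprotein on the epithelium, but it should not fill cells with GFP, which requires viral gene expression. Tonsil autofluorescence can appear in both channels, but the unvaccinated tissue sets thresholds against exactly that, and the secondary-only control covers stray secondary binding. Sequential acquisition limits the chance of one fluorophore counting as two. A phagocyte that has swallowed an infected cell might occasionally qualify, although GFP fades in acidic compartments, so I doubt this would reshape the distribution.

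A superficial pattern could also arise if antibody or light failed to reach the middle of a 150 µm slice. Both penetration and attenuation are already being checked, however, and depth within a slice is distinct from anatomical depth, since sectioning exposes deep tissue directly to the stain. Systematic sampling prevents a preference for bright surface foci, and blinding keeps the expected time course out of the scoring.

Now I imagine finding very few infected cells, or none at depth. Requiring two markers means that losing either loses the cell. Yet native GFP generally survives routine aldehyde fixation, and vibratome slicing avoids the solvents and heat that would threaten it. But does a cell infected for three days still hold visible GFP when it is fixed? A soluble reporter and a protein that gathers in inclusions need not persist equally, and neither negative control tests that. If they diverge, older infections could drop out of the count and distort the depth profile. I can't decide from the design whether they do.

Experimental evidence, though limited and qualitative, shows that this can happen in fox tonsil. The markers can coincide on day one, while by days two and three some cells stain strongly for nucleoprotein with no detectable GFP. Faster loss of GFP is a possible explanation. Tallying the share of nucleoprotein-positive cells without GFP at each day and depth would reveal the effect here, using the stacks already planned.

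The project should proceed only with a changed counting rule. Register a nucleated cell as infected when its cytoplasmic nucleoprotein exceeds the control threshold, whether or not it is green, and record GFP as a separate attribute. Confirm that cells lacking GFP contain cytoplasmic inclusions, so that surface inoculum and debris stay out of the profiles.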